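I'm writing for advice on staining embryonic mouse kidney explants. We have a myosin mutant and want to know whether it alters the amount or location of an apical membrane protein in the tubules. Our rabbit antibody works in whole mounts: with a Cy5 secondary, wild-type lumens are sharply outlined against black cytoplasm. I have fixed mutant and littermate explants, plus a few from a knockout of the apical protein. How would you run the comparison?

The usual plan would be to stain everything with your Cy5 secondary, but it cannot reveal a loss from cytoplasm that is already black in wild type. Impaired transport may also deliver enough protein to outline the lumen, making the genotypes look alike. You need amplification to see the pool in transit.

After the primary, start with these conditions:

1. Give five 30-minute washes in PBS with 0.01% Tween-20.
2. Postfix in 4% paraformaldehyde for 20 minutes, rinse and block again.
3. Leave in biotinylated anti-rabbit, 1:250, overnight at 4°C, and repeat the washes.
4. Combine avidin and biotinylated peroxidase (Vectastain Elite ABC), each 1:100 in azide-free block. Wait 20 minutes, then apply for 25.
5. Give at least four 5-minute washes.
6. Add fluorescent tyramide, 1:50 in prewarmed amplification buffer, for 20 minutes.
7. Stop and wash repeatedly in cold 0.1 M Tris (pH 7.5), 0.15 M NaCl and 0.1% Tween-20.
8. Mount in antifade and image entire cells in confocal sections of about 0.8 µm.

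The wild-type pilot is decisive. Vary antibody dilution and development time until cytoplasm is plainly above background but the reaction has not plateaued. Only then process all genotypes, identically.

Use your knockout to verify that the cytoplasmic signal depends on the target. Include explants without primary to detect secondary binding and endogenous peroxidase or biotin. Kidney is rich in biotin, so you may need an avidin/biotin block. If you amplify a second target, first inactivate the existing peroxidase and block avidin and biotin.

Score the apical surface from a parallel Cy5 set and the cytoplasm from the amplified set. Tyramide is nonlinear and blurs fine puncta, so report relative differences without fold changes or vesicle counts. The evidence for this approach is qualitative and comes from another tissue, so let your paired stains show whether it helps here.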